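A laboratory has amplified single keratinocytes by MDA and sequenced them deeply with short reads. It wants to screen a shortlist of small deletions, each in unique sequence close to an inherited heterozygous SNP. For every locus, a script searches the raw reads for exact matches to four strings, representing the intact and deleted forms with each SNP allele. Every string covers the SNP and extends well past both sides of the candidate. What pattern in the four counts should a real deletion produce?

Begin with one cell holding one copy of each homolog. A real deletion leaves its homolog no intact template, whereas an amplification chimera arises alongside intact copies. We therefore expect one SNP allele to accompany only deleted sequence, and the other only intact sequence.

Counts taken from an aligner would need an allowance of one contrary read, since faulty placement or clipping disguises deletion reads as reference. These counts come from exact matches to raw reads, so that disguise cannot occur. The ordinary expectation stands, and the laboratory should require perfect linkage.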